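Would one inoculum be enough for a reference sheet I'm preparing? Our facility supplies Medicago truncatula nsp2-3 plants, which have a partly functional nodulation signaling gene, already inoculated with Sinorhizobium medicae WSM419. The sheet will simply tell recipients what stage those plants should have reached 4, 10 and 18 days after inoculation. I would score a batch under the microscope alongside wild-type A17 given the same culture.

Go ahead with WSM419 alone. A second strain matters when you want to say which stage the mutation impairs, because nsp2-3 is slow to begin nodules with Sinorhizobium meliloti 1021 and shows no such visible lag with WSM419. Your sheet describes just the combination you supply, so its behavior with other bacteria has no bearing on it. Count nodule precursors and nodules on your three dates, note their appearance beside A17, and put both the plant line and the strain in the heading.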